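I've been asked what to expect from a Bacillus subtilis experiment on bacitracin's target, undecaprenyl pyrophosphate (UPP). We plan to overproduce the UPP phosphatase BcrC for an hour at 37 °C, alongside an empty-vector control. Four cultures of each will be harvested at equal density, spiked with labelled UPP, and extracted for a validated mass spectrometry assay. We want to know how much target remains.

Uneven lipid recovery is the obvious worry, but the labelled standard goes in before extraction and corrects for it.

Forcing an enzyme up and watching a number fall is a design that can confuse the intended change with side effects. With a bacitracin-responsive reporter, extra BcrC can halve the output nonspecifically in normally growing cells. The cause is unknown and labs disagree, so reporter users need to check whether the half-maximal dose shifts, and only for the drug in question.

But that mistake needs a cellular response standing in for the target, and I have none. The instrument measures UPP itself. I expect less UPP in the overproducer, though the fall could be small if the normal enzymes already clear it quickly. I'll extract as planned, calculate UPP per unit of biomass from the standard, and report the difference directly.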